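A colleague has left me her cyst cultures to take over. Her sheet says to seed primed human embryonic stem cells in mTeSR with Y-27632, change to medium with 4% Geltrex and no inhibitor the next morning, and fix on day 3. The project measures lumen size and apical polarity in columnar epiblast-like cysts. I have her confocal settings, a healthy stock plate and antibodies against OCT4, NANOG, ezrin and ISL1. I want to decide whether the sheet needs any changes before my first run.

The next-morning Geltrex catches my eye, because that schedule fails when the aim is germ cell-like cells without added BMP4. For those, the matrix has to go on about two hours after seeding, with the ROCK inhibitor still present. But this project measures epiblast-like cysts, and a 24-hour addition suits them. Moving it earlier would encourage irregular, mixed-lineage structures that I would have to exclude. I will follow her sheet as written.

First I will coat the imaging dishes with 1% Geltrex for at least an hour at 37°C. I will dissociate the stock to single cells, plate 30,000 per cm² in mTeSR with 10 µM Y-27632, write down the time and leave them in the incubator overnight.

At 24 hours I will stir Geltrex into cold mTeSR to 4% by volume and use it to replace the plating medium, withdrawing the inhibitor in the same change. Each daily feed after that gets fresh Geltrex. I will hold this schedule constant between batches so that the lumens I compare are the same age.

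On day 3 I will fix the dishes, stain with the four antibodies and a nuclear dye, and collect stacks using her settings. This schedule can also produce squamous amniotic tissue, so I need to classify the cysts before measuring them. I will include columnar cysts that express OCT4 and NANOG and lack ISL1, and tally the flattened ISL1-positive ones separately.

For each included cyst, I will measure the lumen at its widest plane, count the nuclei and record whether ezrin lines the inner surface. I will also report what fraction of all cysts qualified. A dish dominated by uniform columnar cysts is just what this job needs, so I can book the confocal and start.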